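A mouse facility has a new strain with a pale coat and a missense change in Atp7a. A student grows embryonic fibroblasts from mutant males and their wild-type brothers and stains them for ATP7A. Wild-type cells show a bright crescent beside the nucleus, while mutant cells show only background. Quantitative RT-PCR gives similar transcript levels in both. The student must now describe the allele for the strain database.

A hasty entry would read "protein degraded, null allele", although these cells may contain a normal amount of ATP7A.

**Question 1. How could the protein be present without showing?**

Endogenous ATP7A is visible mainly because it is concentrated in the trans-Golgi network (TGN). Spread across the cell, the same amount can sink into the background. Even wild-type staining fades when copper disperses the protein. With normal transcript, failed Golgi localisation is therefore the first suspect. This preference rests on few human lines, so it needs testing in the mouse.

**Question 2. Which experiments separate dispersal from loss?**

First, stain mutant, wild-type and Atp7a-deleted cells alongside a Golgi marker, once after copper chelation with bathocuproine disulphonate and separately after copper loading. A Golgi signal that leaves with copper shows regulated trafficking, and one that stays shows trapping. No signal in either condition is recorded as unresolved.

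Then run a Western blot of the unresolved line with the same controls. This is the deciding experiment, because a band in whole-cell lysate does not depend on where the protein was. A normal band means that ATP7A is present but fails to concentrate in the TGN. Placing it in vesicles or at the plasma membrane would require fractionation or surface labelling.

**Question 3. What if the band is weak, and how is activity tested?**

Confirm the transcript level and sequence RT-PCR products spanning the affected exon, since an apparent missense change can cause exon skipping without lowering total RNA. If both are normal, suspect instability and compare cultures grown at 30 °C and 37 °C on one blot. More protein at 30 °C supports a folding defect.

For activity, express the variant cDNA in yeast lacking the copper pump Ccc2, verify expression and test growth under iron limitation. The cDNA bypasses splicing, so rescue does not prove that the mouse makes active protein.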